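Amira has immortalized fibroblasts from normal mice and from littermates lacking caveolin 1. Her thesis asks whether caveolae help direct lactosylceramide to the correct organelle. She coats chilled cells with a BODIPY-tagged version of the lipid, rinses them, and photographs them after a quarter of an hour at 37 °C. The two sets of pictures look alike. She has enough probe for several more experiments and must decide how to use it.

Question 1. Do her pictures show that sorting is independent of caveolae?

They do not. Caveolae bud slowly, and only about 5% of caveolin sits on endosomes, so early uptake probably occurs mainly by other routes. The defect becomes visible after hours of surplus lipid. Merely photographing the same cells later provides no further lipid and cannot be assumed to reveal it.

Question 2. How should she spend the remaining probe?

Above all, she should load continuously, leaving 5 µM albumin-complexed probe in the medium for 3 hours at 37 °C. She then washes, chases for 1 hour at 37 °C without probe, adds 20 nM LysoTracker Deep Red toward the end, and images living cells.

Using background-corrected values for each cell, she calculates lysosomal fraction = BODIPY intensity inside the LysoTracker mask / whole-cell BODIPY intensity. Offsetting one channel by more than one punctum's width estimates coincidental overlap, and flow cytometry gives total retention. Alongside, she runs cold-binding and 15-minute samples, which should match between genotypes.

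After loading, she should expect a Golgi-like pool beside the nucleus in normal cells. Mutants should mostly lack it, hold more lipid, and contain bright LysoTracker-positive puncta.

Question 3. What would make such a difference convincing?

She should rule out the fluorophore by giving 5 µM unlabeled GM1 with 0.2% albumin for 3 hours, then looking for lysosomal inclusions with 0.5 µM Nile red or electron microscopy. Thin-layer chromatography and a cathepsin substrate should show comparable probe metabolism and lysosomal function. A Golgi marker is needed to identify the perinuclear pool.

Support for the effect is limited and mostly qualitative, and labs do not all agree, so she should verify it with several clones and ideally a caveolin 1 rescue. The assay does not give initial uptake rates, and its relevance to ordinary lipid levels or whole mice remains unknown.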